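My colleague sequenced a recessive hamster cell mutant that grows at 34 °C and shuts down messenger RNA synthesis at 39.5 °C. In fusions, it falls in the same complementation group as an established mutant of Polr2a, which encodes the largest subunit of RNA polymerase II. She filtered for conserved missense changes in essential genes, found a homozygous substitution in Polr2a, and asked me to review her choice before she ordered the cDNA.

Mutants like this arise when heat disables an altered protein, or when heat makes a missing protein necessary. The second route calls for keeping truncations and disregarding dispensability at 37 °C, but it requires a gene that cells can live without when cool. Here the fusions already point to a catalytic polymerase subunit needed at every temperature. A null could not have grown at 34 °C, so her missense filter is appropriate. She should order the cDNA and confirm that the wild-type version restores growth at 39.5 °C while the substituted version does not.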